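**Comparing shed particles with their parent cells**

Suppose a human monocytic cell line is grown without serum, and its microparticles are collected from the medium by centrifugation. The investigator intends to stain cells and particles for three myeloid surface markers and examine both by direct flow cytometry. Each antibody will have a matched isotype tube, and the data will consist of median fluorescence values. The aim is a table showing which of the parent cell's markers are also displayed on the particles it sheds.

Microparticles pelleted from human leukocyte cultures often stain above isotype for antigens that their parent cells lack. Expected markers, meanwhile, rise to no more than roughly twice isotype. A table scored against isotypes can therefore contain false entries.

The reference that matters most is the same antibody on particles without its antigen. For each myeloid marker, choose at least two cell types that lack it, and collect their particles exactly as for the monocytic line. Two are needed because an antibody can leave one negative preparation unstained and still stain another.

Stain equal amounts of all preparations at one antibody concentration. Alongside them, run the isotype, antibody without particles, and a known positive such as platelet particles stained for CD41. If, as is likely, the false signal comes from antibody attaching to particles regardless of antigen, a tube without particles has no way of revealing it.

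Repeat with fresh preparations. Enter a marker as present only when it consistently exceeds every negative, and enter all others as "no specific staining detected".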